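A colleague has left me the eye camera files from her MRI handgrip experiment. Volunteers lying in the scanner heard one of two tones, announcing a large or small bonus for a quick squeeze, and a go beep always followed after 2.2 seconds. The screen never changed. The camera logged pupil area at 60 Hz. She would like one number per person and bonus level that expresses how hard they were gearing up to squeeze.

The number she needs is the speed of dilation. With a predictable beep, effort probably builds at the last moment, leaving the sluggish pupil little time to grow. Average area minus a pre-tone baseline could come out alike for both bonuses even if preparation differs.

My plan is to average the cleaned traces by person and bonus, keep −700 to +300 ms around the beep, and fit area = a + b × time. I'll send her b, where higher suggests more effort. These bounds are provisional, so I'll check that nearby ones order the bonuses the same way.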